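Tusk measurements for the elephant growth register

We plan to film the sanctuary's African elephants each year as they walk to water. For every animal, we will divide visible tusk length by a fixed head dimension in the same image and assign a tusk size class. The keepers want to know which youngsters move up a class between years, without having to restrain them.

A tusk that points partly toward or away from a camera looks shorter than it is, however sharp the picture. In aerial video of female and young Pacific walruses, about a third of fine age assignments based on tusk ratios change on an equally good or better frame. Those first placed at 4–15 years tend to read too young, with tilt the leading suspect. Those findings may not carry over to elephants filmed from the ground, so this procedure includes its own check.

1. Record video of each animal's whole approach. A lone photograph leaves you no other angle to choose.
2. Mark the first acceptable frame for about 40 animals, or all of them if there are fewer. This represents the quick approach.
3. Have a colleague independently compare many frames and select each animal's most perpendicular view. They should judge head position, since favouring long-looking tusks can turn noise into an apparent improvement.
4. Measure the first frame twice and the selected frame once, with identities hidden and order shuffled. The repeat shows how much variation comes from measuring alone.
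5. Compare the differences between frames with those between repeats. If they are no larger, one still is enough for animals with an acceptable view. If they are larger but balanced in direction, average several good frames or merge classes to reduce the effect of scatter. If selected frames give consistently higher ratios, search the footage for every elephant, because a one-sided error will not average away.
6. Use the broadest classes that answer the keepers' question. You lose detail, but there are fewer boundaries to cross by accident.
7. Flag years represented only by single photographs. A low reading there could make the following year look like a growth spurt.

Until the check is complete, enter only measurements from the most perpendicular views in the register.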